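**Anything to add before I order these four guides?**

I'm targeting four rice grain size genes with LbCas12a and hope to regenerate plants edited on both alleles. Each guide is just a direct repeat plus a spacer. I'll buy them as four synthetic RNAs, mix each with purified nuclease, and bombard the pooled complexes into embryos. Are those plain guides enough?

Yes, order them as they are. Extra elements matter when rice must transcribe the guides from an integrated construct. In that setting, compact arrays can edit poorly, and the best design combines a dedicated Pol II cassette with hammerhead and HDV ribozymes on each crRNA, though labs' experiences are mixed.

Your guides arrive already separate and loaded, so there is no transcript to express or process. Check that each complex cuts its target amplicon, bombard as planned, and sequence all four sites in the regenerants to learn your own biallelic rate.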